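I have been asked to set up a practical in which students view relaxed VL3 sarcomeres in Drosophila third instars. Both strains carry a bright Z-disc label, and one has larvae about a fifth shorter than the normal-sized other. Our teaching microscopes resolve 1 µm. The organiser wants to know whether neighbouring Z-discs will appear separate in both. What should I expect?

Two groups of unequal size make me pause, since size can shift a measurement and be mistaken for a specific defect. Smaller larvae can have shorter sarcomeres. Evidence across labs is uneven, so someone attributing a difference to genotype should check the slope and compare one muscle within a common fibre-length window, such as 400–500 µm. They would also allow for Tubby shortening sarcomeres and inactivity lengthening them.

But the shift can only mislead me if it crosses the line on which my decision rests, and that line is 1 µm. Normal spacing is about 8.5 µm. Even fully proportional shrinkage would leave 6.8 µm, nearly seven times the resolution limit.

I expect clearly separated Z-discs in both strains. I'll take third instars as they come and prepare the slides as usual.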